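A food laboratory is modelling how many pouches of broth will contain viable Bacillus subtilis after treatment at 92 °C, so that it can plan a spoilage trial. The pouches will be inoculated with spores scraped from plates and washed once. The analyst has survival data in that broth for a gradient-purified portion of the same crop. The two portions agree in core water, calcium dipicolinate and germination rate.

Question 1. In which direction would the available data bias the forecast?

Answer. They would probably predict too few pouches with survivors. Minimally washed spores endure wet heat longer than purified ones, most markedly when grown on plates. The three matching properties do not show equal resistance, because purification can reduce resistance without altering them.

Question 2. What should the analyst put into the model?

Answer. The model needs the surviving fraction, S, measured with the once-washed inoculum in broth under the planned heating conditions. Obtain time courses from at least two crops and read S at the treatment time without assuming a straight line. With N0 spores per pouch and independent survival, the expected proportion of pouches containing survivors is approximately 1 − exp(−N0 × S).

Question 3. Could a standard adjustment replace the new measurements?

Answer. No such adjustment has been established. Knowledge of the effect comes mainly from dense aqueous suspensions of a few strains, so its size in broth is uncertain. The laboratory can find out by heating both portions with identical counts, storage and preheating.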